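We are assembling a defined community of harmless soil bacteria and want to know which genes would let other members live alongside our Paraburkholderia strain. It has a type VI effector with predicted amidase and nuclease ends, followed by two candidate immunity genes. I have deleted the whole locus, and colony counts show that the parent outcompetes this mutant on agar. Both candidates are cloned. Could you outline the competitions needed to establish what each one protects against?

The standard approach is to restore each candidate to your deletion mutant, but this assumes that losing immunity makes it sensitive to both domains. A producer's own species can withstand a functional, delivered domain. You could then conclude that one gene suffices when a neighbor needs two. Evidence for this comes from very few effectors, so check yours with a second prey.

1. Express each domain in laboratory E. coli, giving the amidase a periplasmic signal peptide. Use the secretion domain alone as a control. Toxicity shows that this prey is susceptible, although delivery remains untested.

2. Find the attacker's other effectors, which would kill foreign prey and conceal any protection. Compare wild-type and secretion-deficient secretomes, since effector genes can lie far from the secretion cluster.

3. Delete those effectors and yours, leaving immunity and structural genes intact. Require continued Hcp secretion and no more killing than a secretion-deficient mutant causes. Leftover killing suggests an overlooked effector. If the deletions impair secretion, use catalytic inactivation instead.

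4. Supply this attacker with empty vector, the full effector or either single-domain truncation retaining the whole secretion domain. Include a secretion-deficient control. Confirm that each protein is secreted and that the full effector restores killing.

5. Prepare both E. coli and your locus mutant with empty vector, each candidate alone and both together.

6. Mix four attackers per prey cell and incubate on agar for four hours, adjusting until the full effector clearly differs from empty vector. Compare log-transformed prey counts within each species.

A gene pairs with a domain when it protects against that truncation and the other gene does not. Prey sensitive to both domains should need both genes against the full effector. Killing confined to E. coli indicates prey-dependent activity. If a truncation kills neither prey, try other species or conditions before calling it inactive. If kin resolve both pairs, the mapping needs no second panel.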